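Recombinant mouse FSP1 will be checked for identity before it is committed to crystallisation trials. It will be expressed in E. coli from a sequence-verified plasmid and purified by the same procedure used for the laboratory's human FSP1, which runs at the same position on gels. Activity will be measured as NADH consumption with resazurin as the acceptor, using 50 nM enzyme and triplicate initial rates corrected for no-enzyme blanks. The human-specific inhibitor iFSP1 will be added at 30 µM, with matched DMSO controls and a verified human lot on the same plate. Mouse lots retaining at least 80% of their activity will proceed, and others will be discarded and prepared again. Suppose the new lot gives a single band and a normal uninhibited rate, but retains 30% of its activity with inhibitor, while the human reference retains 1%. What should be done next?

A loss of 70% is too large to blame on scatter among triplicate initial rates. Matched DMSO controls account for the solvent, the blanks account for NADH consumption without enzyme, and the human reference shows that the inhibitor works. A single band with a normal rate argues against a badly damaged preparation, although it cannot distinguish the two species.

Could the lot be human protein? A straight swap should have left about 1% activity, as the reference did on the same plate. A mixture could leave 30%, but if the mouse enzyme were wholly resistant, about seven tenths of the activity would have to be human. Carryover from a shared column is unlikely to supply that much, and the verified plasmid makes a mixed culture improbable, though a handling error remains possible.

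The 80% rule assumes that mouse FSP1 is almost untouched by 30 µM iFSP1, and nothing on the plate tests this, because there is no verified mouse lot. Species specificity means a difference in potency over some range of concentrations. For simple inhibition, 1% remaining activity puts the human half-inhibitory concentration near 0.3 µM, a rough figure so close to the blank. The dose used is thus about a hundred times that value. By the same calculation, 30% remaining corresponds to about 13 µM. An enzyme some fortyfold less sensitive would justify calling the compound human-specific and still give exactly this result. Nonspecific inhibition by a hydrophobic compound at this concentration could also contribute.

If that is the explanation, every correct mouse lot will fail, and discarding this one starts a cycle of identical preparations and identical rejections. Genuine mouse protein inhibited by an excessive dose is the likeliest reading, but one concentration cannot exclude a mixture.

The lot should be kept and a sample sent for peptide mass spectrometry, which distinguishes the two sequences directly. If it shows mouse protein without appreciable human peptides, crystallisation should proceed and the 80% rule should be withdrawn at this dose.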